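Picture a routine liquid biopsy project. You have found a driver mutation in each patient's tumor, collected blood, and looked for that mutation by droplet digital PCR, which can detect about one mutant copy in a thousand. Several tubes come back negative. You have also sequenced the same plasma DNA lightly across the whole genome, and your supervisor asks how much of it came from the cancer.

You want to say "almost none," but you have tested just one locus. The rest of the genome may show plenty. So run ichorCNA, and find out where it bottoms out in your hands. Sometimes it sticks around five percent, even at sixfold coverage with low-purity settings. Often it goes below three, or to zero, with tumor DNA still there. Run healthy samples kept out of your reference panel, plus patient samples independently known to have little tumor. Their scores define your floor. Take anything well above it seriously, whatever the droplets said.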